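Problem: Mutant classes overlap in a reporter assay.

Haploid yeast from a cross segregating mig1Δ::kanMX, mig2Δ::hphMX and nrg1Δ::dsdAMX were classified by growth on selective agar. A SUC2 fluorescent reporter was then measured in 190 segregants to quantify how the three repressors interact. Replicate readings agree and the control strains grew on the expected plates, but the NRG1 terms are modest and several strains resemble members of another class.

Likely cause: Some NRG1 genotypes may be wrong. Scoring dsdAMX on D-serine can be much less reliable than scoring antibiotic resistance, and control strains do not represent every progeny background. Random miscalls blur the classes, while miscalls linked to fitness can invent interactions.

Remedy: Type NRG1 by colony PCR in all 190 assayed stocks. Testing only the odd strains would bias the corrections toward the result you expect.

1. Combine one flanking primer with primers inside dsdAMX and NRG1, placed to give products of different lengths. Include each parent and a reaction without template.
2. Rerun blanks. Restreak strains with both products and check their ploidy.
3. Compare PCR with plate scores in both directions, and retest conflicts from single colonies.
4. Spot-check MIG1 and MIG2 in about 30 strains across the classes, typing everyone at a locus if an error is confirmed.
5. Keep the original scores, but refit with confirmed genotypes, leaving unresolved ones missing.

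The frequency of such miscalls is not well established. If PCR agrees throughout, look elsewhere for the overlap.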